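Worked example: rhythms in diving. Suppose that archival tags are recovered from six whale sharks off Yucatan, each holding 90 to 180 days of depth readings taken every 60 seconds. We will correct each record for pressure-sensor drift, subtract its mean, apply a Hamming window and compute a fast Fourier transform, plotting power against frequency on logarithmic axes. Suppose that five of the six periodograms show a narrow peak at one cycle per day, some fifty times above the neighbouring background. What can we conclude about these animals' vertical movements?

Let's start with what Fourier analysis was built for: long, evenly sampled physical signals whose rhythms hold reasonably steady. Our recovered tags give us even sampling, 1,440 points per cycle and 90 to 180 cycles, so we can resolve frequencies to roughly 0.01 cycles per day. Dives last minutes or longer, leaving little fast variation to alias into a daily peak.

Could the Hamming window have made the peak? We are multiplying the record by one smooth hump several months long. In frequency terms, that spreads each existing component over a few neighbouring bins, with sidelobes below about one ten-thousandth of its power. It cannot move slow variation out to one cycle per day, at least ninety bins from zero, and concentrate it there. Nor would records of different lengths share such an artefact.

Next we ask whether the pressure signal really belongs to the shark, since tides can also be daily. Tides off Yucatan amount to tens of centimetres, while these animals move through tens to hundreds of metres. If we roughly spread a depth standard deviation of 20 metres over several hundred frequency bins, a fiftyfold peak needs an amplitude of around ten metres. Tides fall far short of that.

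Steadiness is the property that sharks are least likely to have, because they switch between surface feeding and offshore travel. Such switching broadens or weakens a peak, though, and would not create a sharp daily one. It simply means that our spectrum averages over the deployment, weighted towards its middle.

So we can conclude that five of these six sharks have a strong 24-hour rhythm in their vertical movements. Power alone does not tell us whether they are deeper by day or night, or why, so we would plot depth against local time to see the pattern. The sixth may have a weaker or less consistent rhythm.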